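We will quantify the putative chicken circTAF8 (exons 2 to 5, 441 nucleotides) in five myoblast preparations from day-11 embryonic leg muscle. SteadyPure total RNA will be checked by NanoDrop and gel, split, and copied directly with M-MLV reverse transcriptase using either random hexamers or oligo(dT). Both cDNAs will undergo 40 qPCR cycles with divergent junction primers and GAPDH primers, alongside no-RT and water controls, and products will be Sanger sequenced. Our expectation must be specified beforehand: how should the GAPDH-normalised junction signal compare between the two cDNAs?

A covalently closed circle has no poly(A) tail. Random hexamers can prime anywhere on it and yield cDNA spanning the back-splice junction, whereas oligo(dT) has no regular priming site. Polyadenylated GAPDH is copied in both reactions, so normalisation should preserve this contrast.

Oligo(dT) could still prime at an internal A-rich stretch, and RNA fragments can prime some cDNA themselves. Forty cycles may reveal this background, but erasing the difference would require priming about as efficient as that of hexamers. Nothing given suggests a sufficiently long A tract in these 441 nucleotides. GAPDH yield also depends on the primer, but with intact RNA a shift of roughly one or two cycles is unlikely to cancel the loss of most junction cDNA.

The expectation to specify is a substantially higher GAPDH-normalised junction signal with random hexamers in all five preparations. A rough estimate is tenfold or more, with the oligo(dT) product appearing at least three cycles later after normalisation, or not at all. A weak oligo(dT) product with the correct sequence would not contradict circularity. Together with clean controls and the sequenced junction, this pattern would support a non-polyadenylated, back-spliced RNA, as expected for circTAF8.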